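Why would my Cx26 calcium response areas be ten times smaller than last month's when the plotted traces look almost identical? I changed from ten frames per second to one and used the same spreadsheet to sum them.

Your spreadsheet is almost certainly adding up the points without accounting for the time between them. At one frame per second you have a tenth as many points, so the same curve gives a tenth of the sum.

Multiply each sum by its frame interval, which is 0.1 seconds for last month and 1 second now. Last month's values will shrink tenfold, and both sets will be true areas, in ΔF/F₀ × seconds if that's how you normalize. There's no need to repeat anything.

While you're in the spreadsheet, check these too:

- Make the integration window cover the same number of seconds after addition. A fixed range of rows now spans ten times as long.
- Define the baseline in seconds as well, so that it doesn't run into the response.
- Calculate areas from the timestamps to make the sheet work at any frame rate. With time in column A and baseline-subtracted signal in B, fill down =(A3-A2)*(B2+B3)/2 and sum the results.

To confirm, take every tenth point from an old trace and recalculate its area. It should closely match the corrected full-rate value, which also shows that one frame per second is fast enough for these responses.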